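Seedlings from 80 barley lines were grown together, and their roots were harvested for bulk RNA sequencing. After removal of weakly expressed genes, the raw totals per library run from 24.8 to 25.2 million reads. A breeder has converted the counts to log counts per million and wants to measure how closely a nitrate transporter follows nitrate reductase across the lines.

Start with how a count arises. For log library size L, a gene's log count can be written as a + bL + e, where e contains biological variation and sampling noise. Conversion to counts per million subtracts L and adds a constant, leaving slope b−1.

If e is unrelated to L, two genes A and B then have

Cov(A, B) = Cov(eA, eB) + (bA−1)(bB−1)Var(L).

The last term causes trouble when library sizes vary appreciably and counts are not proportional to them. It can create or mask strong correlations, even in one batch with a clean PCA. Such data need each normalized gene tested against L, followed by gene-wise correction if dependence appears.

Here, however, the totals span only ln(25.2/24.8), or about 0.016 natural log units. Var(L) therefore cannot exceed about 0.00006. Even if both slopes differ from one by a full unit, the added term is negligible beside ordinary expression variance among lines.

The breeder should keep the log counts per million, plot the transporter against the reductase to look for outliers, and report their ordinary correlation with a confidence interval.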